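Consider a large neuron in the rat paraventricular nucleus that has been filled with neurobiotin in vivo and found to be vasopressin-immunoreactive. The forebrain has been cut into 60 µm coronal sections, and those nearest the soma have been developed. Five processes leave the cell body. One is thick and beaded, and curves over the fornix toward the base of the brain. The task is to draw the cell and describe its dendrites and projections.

It is tempting to record one axon and four dendrites, but vasopressin magnocellular neurons can have two to four axon-like processes. Stopping at the first could miss half to three quarters of their origins and overstate the dendritic tree.

At 100×, list everything leaving the soma and proximal dendrites, including in neighboring sections, and verify each junction through focus. Name a process only after reaching its end. Main axons, of which there may be two, pass the fornix and turn toward the median eminence. Their branches are collaterals. Additional axon-like processes arise independently and contain vesicular glutamate transporter 2, run far without tapering, or branch extensively into fine beaded strings. Short beaded twigs on dendrites stay unclassified, since beads alone prove little.

Extend the search to the preoptic area, amygdala, lateral habenula and ventricular margin. Where label vanishes at a myelinated tract, look farther along it and mark any continuation as inferred. Count each class separately, as a minimum. The evidence comes from few cells without confirmed initial segments, so write "axon-like" and judge each cell afresh.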